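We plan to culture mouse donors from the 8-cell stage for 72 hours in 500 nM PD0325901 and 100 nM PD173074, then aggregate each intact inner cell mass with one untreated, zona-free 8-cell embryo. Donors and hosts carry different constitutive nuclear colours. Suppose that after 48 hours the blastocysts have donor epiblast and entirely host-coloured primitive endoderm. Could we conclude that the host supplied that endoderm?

A silenced donor label would be the usual objection, but you identify host cells positively by their own colour.

Pairing an older graft without regard to its sides could also distort where cells end up, since an outward epithelium can escape enclosure, probably by blocking the spread of another. Untreated late inner cell masses need their endoderm set against the blastomeres for this reason. Otherwise it stays on the surface in place of trophectoderm.

However, that takes a donor endoderm layer, and your inhibitor treatment prevents one from forming. These masses are epiblast only, so there is no wrong face to present. Aggregate them as they come and score the colours as planned. You could conclude that the host supplied the endoderm, which is the expected outcome, although that wouldn't establish development to term.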